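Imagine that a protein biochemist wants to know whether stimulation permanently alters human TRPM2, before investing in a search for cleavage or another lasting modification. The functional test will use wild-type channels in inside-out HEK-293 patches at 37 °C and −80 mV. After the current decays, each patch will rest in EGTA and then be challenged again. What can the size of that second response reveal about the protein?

A hasty reading would take an absent second response as proof of permanent change. The way that response arises shows why this does not follow.

Peak current is I = N × p × i, where N counts available channels, p is their open probability and i is the unitary current. If p and i are unchanged, the ratio of second to first peaks gives the fraction available again. A ratio near zero says only that channels did not return in that particular wash.

Now suppose that return requires Ca²⁺ to leave a site with dissociation constant K. Equilibrium occupancy is c/(c + K), where c is free Ca²⁺. In 1 mM EGTA, c is about 1 nM, so a site with K far below that stays filled. In 10 mM CDTA, c is estimated to be in the low picomolar range, and the site could empty.

Human TRPM2 does remain inactivated in EGTA, and it can regain some current in ligand-free, Mg²⁺-free CDTA, though this has barely been characterized. Trapping is the favored explanation, but Zn²⁺ or Mg²⁺ removal remains possible. The test must therefore vary chelator and Ca²⁺ separately.

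1. Inactivate with about 110 µM Ca²⁺ and 32 µM ADP ribose, keeping 10 µM dioctanoyl-PIP₂ and 200 µM AMP present throughout.
2. Wash separate patches for equal times, without ligands or Mg²⁺, in EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, or plain 10 mM CDTA.
3. Test briefly and seldom, because each pulse inactivates channels again.
4. Report the peak ratio as recovered current. Recovered channels evidently may differ from normal ones, as their decay looks much faster.

Recovery in EGTA makes CDTA unnecessary. Recovery in loaded CDTA but not EGTA suggests another chelator effect. If only plain CDTA works, pursue Ca²⁺ trapping before searching for permanent damage.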